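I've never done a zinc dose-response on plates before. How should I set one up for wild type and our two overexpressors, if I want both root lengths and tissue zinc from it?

Use vertical plates, measuring roots and then harvesting the same seedlings for zinc. Run a wild-type pilot first to find the dose that halves root growth.

1. Make half-strength MS from individual salts, with 1% sucrose, 1% agar and 0.5 g/L MES at pH 5.7, using one agar batch throughout. Premixes can contain citrate, a chelator that may affect tissue zinc differently between genotypes, even on shared plates. If you must use one, ask for its full composition and test it beside lab-made medium.
2. Add sterile zinc sulfate after autoclaving at 0, 50, 100, 200 and 400 µM extra, assuming Arabidopsis. The medium already contains 15 µM. To check for citrate-dependent differences, also grow all three lines at one zinc dose with 50 and 100 µM citrate at matched pH.
3. Stratify for two days, germinate on basal medium for four, then transfer evenly sized seedlings and mark their root tips.
4. Put six seedlings of each genotype on every square plate, rotating positions, with eight plates per dose.
5. Scan after seven days and measure new growth in Fiji.
6. Separate shoots and roots. Wash roots in cold 5 mM calcium chloride for 15 minutes, and rinse both in deionised water.
7. Pool each genotype across pairs of plates, dry at 65 °C to constant weight, and digest in nitric acid alongside blanks and reference material.

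Analyse root growth using plate means, testing the genotype by dose interaction. Ask your ICP facility for its minimum mass before sowing, as roots and stunted seedlings weigh very little. If the pilot falls short, add plates at three key doses or analyse shoots only.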